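Reading a transfected culture at three days is meant to tell a gene editor how many edited cells there will be to work with. After delivery with polyethylenimine, that share can shrink even though the edit is permanent and harmless. The edited cells probably absorbed the most toxic reagent and fall behind.

Counting HIV DNA in T cells is meant to show how well a drug blocks integration. If the drug also silences the virus, a late count can hide its effect, probably because virus-expressing cells in the untreated control are outgrown. In each assay, unequal growth seems to change which cells get measured.

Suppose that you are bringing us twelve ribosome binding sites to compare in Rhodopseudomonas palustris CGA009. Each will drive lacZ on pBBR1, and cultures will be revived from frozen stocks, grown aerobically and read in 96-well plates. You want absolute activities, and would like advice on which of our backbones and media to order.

Your plasmid-bearing cells correspond to the edited or virus-expressing ones, and their competitors are cells that have lost the plasmid. If those persist, activities will read low and good parts may be discarded. Here, though, you have an antibiotic with which to remove the competitors, so its choice matters more than the harvest day.

We recommend gentamicin at 300 µg/mL. Kanamycin does as well for pBBR1 with the red protein mRFP, but with lacZ expect less than one plasmid per chromosome and roughly a third of the activity. It also maintains RSF1010 poorly. Slow, incomplete killing is a plausible cause.

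Before building all twelve, confirm that the drug arrests wild type promptly and that drug-free plates show no survivors after ten days. Then send us mid-exponential DNA from an actual lacZ construct. We will compare marker and dxs copies by qPCR, and flag any ratio below one.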